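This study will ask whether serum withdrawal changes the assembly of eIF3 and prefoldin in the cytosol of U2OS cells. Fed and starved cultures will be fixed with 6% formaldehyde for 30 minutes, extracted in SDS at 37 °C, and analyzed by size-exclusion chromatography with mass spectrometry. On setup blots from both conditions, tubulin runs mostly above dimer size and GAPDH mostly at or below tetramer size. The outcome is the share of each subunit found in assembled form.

Peaks will be assigned by their expected assembled sizes. Such assignments can fail when fixation leaves subunits unlinked and SDS releases them, a particular risk for complexes in or facing the mitochondrial matrix, about which cytosolic markers say nothing. Here both targets are cytosolic, both generally withstand this preparation, and the setup blots report on their own compartment in each condition. No additional compartment controls are required.

The column will be calibrated in the 0.2% SDS running buffer, and crosslinks will be reversed at 95 °C after collection. For each complex, the assembled window will be defined by the shared subunit peak, excluding the void and any peak at about twice monomer mass or less. Agreement among subunits will be summarized by the median pairwise Pearson correlation.

Each subunit's assembled share will equal its intensity within that window divided by its total intensity across fractions. The median share for each complex will be compared between fed and starved cultures, with biological replicates as the unit of analysis. A reproducible decrease will be read as evidence of reduced assembly.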